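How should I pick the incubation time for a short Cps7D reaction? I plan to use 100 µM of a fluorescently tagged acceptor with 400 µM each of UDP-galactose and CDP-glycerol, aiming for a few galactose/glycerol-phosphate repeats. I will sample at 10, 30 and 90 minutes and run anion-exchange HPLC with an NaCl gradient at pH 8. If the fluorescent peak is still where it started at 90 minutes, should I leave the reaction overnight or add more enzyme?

Put the time points on a gel before changing either, because the reaction could already have worked. With Cps7D products on CarboPac PA100 under your conditions, galactose shifts a short acceptor earlier and glycerol-phosphate shifts it later. The shifts roughly cancel, so five complete repeats can go on with little change in retention. Your donor supply puts you in that range.

Include a reaction with everything except acceptor. The enzyme also makes untagged polymer from scratch, and this stains even though your fluorescence detector misses it. Start by mixing 10 µl of each sample with 10 µl of 2 M sucrose. Run the time points on 25% PAGE beside that control and unreacted acceptor, then stain with Alcian blue/silver.

Products found only when acceptor and enzyme are both present show extension. Don't count repeats from them, since gel resolution at one to five repeats isn't established. Keep the HPLC for single transfers and longer polymers, and choose the earliest time point that gives clear acceptor-dependent products on the gel.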